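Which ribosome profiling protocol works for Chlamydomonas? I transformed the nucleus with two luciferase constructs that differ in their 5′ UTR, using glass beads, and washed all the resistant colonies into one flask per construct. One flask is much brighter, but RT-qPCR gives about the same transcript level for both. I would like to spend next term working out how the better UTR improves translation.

First establish that the mRNA really is equal. Such flasks often contain mostly non-expressers, so background can dominate RT-qPCR while luciferase still shows a difference. Screen about 160 colonies per construct for activity. If few express, retest the five brightest from each and repeat RT-qPCR on those, reporting a top-expresser comparison with the fraction expressing alongside. Support for this concern is limited and experience differs between labs, so check your original Cq values against untransformed and no-reverse-transcriptase controls. Flat mRNA in those flasks cannot alone justify a translation project.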